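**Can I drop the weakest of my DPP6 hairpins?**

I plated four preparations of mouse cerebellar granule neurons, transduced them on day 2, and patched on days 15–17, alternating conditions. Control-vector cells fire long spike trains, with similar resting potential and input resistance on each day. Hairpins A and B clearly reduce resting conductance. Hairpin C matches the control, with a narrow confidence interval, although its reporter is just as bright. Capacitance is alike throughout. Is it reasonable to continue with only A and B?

Yes, keep A and B and set C aside. Your comparison supports the ordinary reading, which is that C has little effect on resting conductance under these conditions.

A working hairpin can look inactive when these neurons are patched at around 8–10 days in vitro. They are still changing electrically then, and the effect of losing DPP6 is much smaller than it becomes at about two weeks. Even controls of the same age cannot reveal an effect that has not appeared yet.

You recorded on days 15–17, however, and your controls fire repetitively and hold steady from day to day. The cultures had settled, so there is no reason to repeat the work at a later age.

Calculate G = ΔI/ΔV from small steps near rest, compare each hairpin with the control within each preparation, and report the differences with their intervals. Then move on to the usual specificity checks for A and B, including rescue with hairpin-resistant DPP6. If those two tie, both may be near the conductance floor.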